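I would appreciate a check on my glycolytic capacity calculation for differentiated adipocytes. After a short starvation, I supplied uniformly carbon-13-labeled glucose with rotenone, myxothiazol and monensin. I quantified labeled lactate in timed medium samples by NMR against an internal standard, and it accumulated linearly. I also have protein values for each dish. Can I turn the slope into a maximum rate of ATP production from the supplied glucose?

The usual calculation credits the whole signal to glycolysis, which can overstate capacity when that signal is acidification. After these drugs, even cells without sugar can appear to produce acid, and matched sugar-free wells are then needed to gauge the excess.

You measured labeled lactate, however, which comes from the glucose you supplied. Unrelated protons cannot contribute to it, so go ahead as planned. Express the slope as pmol lactate per minute, count one ATP per lactate, and divide by protein. There is no acid background to subtract.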